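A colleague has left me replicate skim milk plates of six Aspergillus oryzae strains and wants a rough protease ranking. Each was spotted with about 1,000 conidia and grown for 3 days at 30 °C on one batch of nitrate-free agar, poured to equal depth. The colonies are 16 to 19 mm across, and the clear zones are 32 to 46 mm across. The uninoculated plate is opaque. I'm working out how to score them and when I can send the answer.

A halo can be measured only where digestion has reached farther than the mycelium. With A. oryzae, I have to consider whether the colony has covered the cleared agar as it formed. When that happens, margins are thin or absent even around good producers, and reading earlier may not help because little enzyme has accumulated. The remedy then is to follow 3 days at 30 °C with 7 days at 4 °C, which stops growth while proteolysis continues.

Here, though, the smallest clearing is 32 mm and the largest colony is 19 mm. Every colony therefore has more than 6 mm of clear agar beyond its edge. The colonies are also similar in size, so unequal spreading cannot account for much of the range. These halos are already fully readable, and a week of refrigeration is unnecessary. I'll score them today.

1. I'll photograph and measure all the plates in one sitting, so that they have had the same development time.
2. I'll record colony diameter C and outer clearing diameter H for every replicate. Skim milk provides its own contrast, so I don't need the acid flood used on casein agar.
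3. I'll calculate halo width as (H − C)/2 and report it beside both diameters.
4. I'll order the strains by mean width and show the replicate values, leaving strains tied where those overlap substantially.
5. I'll state the medium, inoculum and incubation time. These were matched across strains, and the opaque blank shows that the agar did not clear by itself.

My colleague can have the ranking this afternoon, labeled as a rough screen. Any difference that will drive a decision should be confirmed in culture supernatants at the relevant pH and temperature. I'll also mention that the order could change in koji, where protease genes are regulated differently.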